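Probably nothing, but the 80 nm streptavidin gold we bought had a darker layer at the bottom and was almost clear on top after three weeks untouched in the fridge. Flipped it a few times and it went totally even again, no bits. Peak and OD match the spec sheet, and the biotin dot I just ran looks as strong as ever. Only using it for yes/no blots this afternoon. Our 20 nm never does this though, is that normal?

Yes, that's normal, so go ahead with your blots. An 80 nm gold particle settles about 16 times faster than a 20 nm one, enough to clear the top of a vial in three weeks. At 20 nm, diffusion and slight convection keep things looking even.

Easy redispersion, an unchanged spectrum and a strong biotin dot show that the conjugate is fine. Keep it in the fridge, away from anywhere it could freeze, and invert it gently before each use so you pipette a consistent concentration.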